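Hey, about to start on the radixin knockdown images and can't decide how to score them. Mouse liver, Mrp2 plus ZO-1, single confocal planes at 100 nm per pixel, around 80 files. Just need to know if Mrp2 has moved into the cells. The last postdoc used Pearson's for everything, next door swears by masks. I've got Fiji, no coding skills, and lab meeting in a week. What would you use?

I'd use line profiles across the canaliculi, comparing Mrp2 at the ZO-1 peaks with nearby cytoplasm. They need no coding, suit your pixel size, and 80 files should take two or three days. Pearson's is a poor fit because ZO-1 flanks most of the Mrp2, so the coefficient can move either way on internalization.

Have someone code the filenames first. Looking only at ZO-1, pick five or so straight canaliculi per image where you see two parallel, equally bright tracks with a dark gap between. Unequal tracks suggest tilt. Draw a line about 8 µm long and 3 pixels wide at right angles across each, centered between the tracks, and press T to add it to the ROI Manager. Run Plot Profile on each channel, paste the values into a spreadsheet and save the ROIs.

Subtract background, then sum Mrp2 in the 5 pixels centered on each ZO-1 peak and divide by the sum in the next 5 pixels outward on both sides. Internalization lowers this ratio. Leave out the center, since center ratios and inside/outside fractions can miss a shift, probably because a thin plane may cross either open lumen or microvilli there. Average per mouse and use mice as your n. Record ZO-1 spacing and total Mrp2 as well, because radixin loss can alter canalicular shape and reduce Mrp2, and either could be mistaken for movement.

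Masks are better if Mrp2 has gone to puncta deep in the cell, beyond your windows, or if the tracks are too distorted to cross neatly. In that case, outline canaliculi from ZO-1, never from Mrp2, and compare the signal inside with that in the surrounding cytoplasm.

Try three control and three knockdown images before committing. The windows may need adjusting for mouse Mrp2, so check that they clear the center, that controls agree and that a lower ratio goes with broader shoulders. For lab meeting, show the averaged profiles, a plot with one dot per mouse, and a representative image pair with identical display settings.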